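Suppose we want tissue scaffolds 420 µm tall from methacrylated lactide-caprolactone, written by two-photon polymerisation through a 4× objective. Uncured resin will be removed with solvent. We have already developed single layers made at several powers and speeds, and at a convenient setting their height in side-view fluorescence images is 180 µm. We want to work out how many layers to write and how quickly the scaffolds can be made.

A developed layer's height records how much material survives alone, which can far exceed the depth over which it bonds firmly to another. Light intensity fades above and below the focus, so a layer of height h plausibly has a strong core of smaller height c.

For N layers spaced by s, geometry gives H = (N − 1)s + h whenever s < h. Three layers 120 µm apart would thus reach 420 µm. Surviving the solvent, however, requires roughly s ≤ c. Between c and h, layers overlap yet may contract, deform or part. Extra power or slower writing cannot be relied on to close this gap.

The core explanation is inferred, and h does not reveal c, so the limit must come from stacks. Expect about a fifth of the geometric estimate, subject to checking. Write 100 × 100 × 420 µm blocks at spacings of 10–100 µm, using survivable exposures and production line spacing and substrates. Develop them, image their sides, and choose the largest s reliably giving intact blocks with measured height/design height near one.

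Writing time scales roughly as 1/(sv), where v is scan speed. With s capped, raise v as far as developed blocks remain sound.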